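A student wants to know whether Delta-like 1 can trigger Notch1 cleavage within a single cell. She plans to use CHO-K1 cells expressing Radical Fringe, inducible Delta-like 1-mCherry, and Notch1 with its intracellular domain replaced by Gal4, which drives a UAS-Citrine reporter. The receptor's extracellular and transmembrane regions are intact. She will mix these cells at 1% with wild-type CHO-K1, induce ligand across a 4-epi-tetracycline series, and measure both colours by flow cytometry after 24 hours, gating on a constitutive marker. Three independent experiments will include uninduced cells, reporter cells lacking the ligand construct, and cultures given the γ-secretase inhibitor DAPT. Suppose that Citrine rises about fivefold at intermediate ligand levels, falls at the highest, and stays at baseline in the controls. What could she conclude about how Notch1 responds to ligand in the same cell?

Let's follow the signal from ligand to Citrine. Delta-like 1 binds the receptor's extracellular region, the regulatory region opens, an ADAM protease cuts, and γ-secretase releases Gal4. Could the Gal4 swap create the effect? It removes sequences that influence trafficking and turnover, so it could change the size of the response. But the parts that govern binding and cleavage are intact, and a merely leaky receptor would also signal without ligand. The baseline controls and DAPT sensitivity show ligand-dependent cleavage, which is what she is asking about.

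Next we ask whose ligand it was. At 1%, with roughly six neighbours each, only about 6% of reporter cells meet another by chance. Those would form a bright tail rather than shift the whole population. Sisters matter more, because CHO cells can divide within 24 hours and flow cytometry loses that history. However, ligand must accumulate, the cell must divide, and Citrine must then be made and mature, while crowding slows division. Sister contact could inflate the response, but it is less likely to supply all of it. Imaging a parallel well for Citrine in undivided cells would measure its share.

Finally, Citrine is stable, so we are reading accumulated cleavage. Gating on the constitutive marker keeps wild-type cells from diluting the number, and mCherry tells us how much ligand each cell made. The fall at high ligand fits the familiar inhibition of Notch by ligand in the same cell.

Her best reading is that the response is non-monotonic: intermediate Delta-like 1 triggers γ-secretase-dependent Notch1 cleavage in the same cell, while high levels inhibit it. This applies to CHO-K1 cells with Radical Fringe. The fivefold figure describes this reporter, may include some sister signalling, and need not match the response of natural Notch target genes.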